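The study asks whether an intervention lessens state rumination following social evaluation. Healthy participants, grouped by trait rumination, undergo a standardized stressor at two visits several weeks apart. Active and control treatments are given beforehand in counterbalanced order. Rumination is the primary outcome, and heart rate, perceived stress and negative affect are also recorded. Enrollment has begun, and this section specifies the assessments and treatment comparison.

Treatment effects will be interpreted only after rumination induction has been examined at each visit. Pooling assumes two usable responses, yet at re-exposure only a few percent may reliably exceed their early baseline. The other stress measures can rise regardless and will not count as confirmation. Evidence for this pattern is limited, so it will be tested here.

Ratings will follow matched rests at the beginning and end, with another immediately before stress. Both baselines are necessary because a decline preceding the stressor can disguise a rise as failure or reversal.

Reliable change will mean a difference exceeding 1.96 × SD × √(2 × (1 − r)) in either direction, where SD is the baseline standard deviation and r is scale reliability. This threshold will stay constant across visits. Increases, decreases and unchanged cases will be tabulated by baseline, visit and trait group.

We will plot raw scores, model order and check whether second-visit baselines are higher, suggesting anticipation. If both baselines yield second-visit increases near the chance rate of 2.5% and no mean rise, conclusions will rest on the first-visit comparison between treatments, with power recalculated.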